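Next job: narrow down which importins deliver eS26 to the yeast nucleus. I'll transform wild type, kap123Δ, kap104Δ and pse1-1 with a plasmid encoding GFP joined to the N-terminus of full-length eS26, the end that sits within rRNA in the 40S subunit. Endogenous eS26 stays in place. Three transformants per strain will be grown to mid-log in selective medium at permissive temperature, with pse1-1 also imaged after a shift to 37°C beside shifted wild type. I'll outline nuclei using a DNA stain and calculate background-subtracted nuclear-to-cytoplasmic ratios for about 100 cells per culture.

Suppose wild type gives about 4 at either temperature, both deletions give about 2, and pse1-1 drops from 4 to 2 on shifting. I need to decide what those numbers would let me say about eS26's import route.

My ratio reports where GFP accumulates, which reflects import, retention and export. If the fusion entered ribosomes, cytoplasmic 40S subunits would dominate the signal. However, GFP on the buried N-terminus should prevent incorporation, usefully separating import from assembly, while endogenous eS26 keeps ribosome production going. A wild-type ratio of 4 fits that.

Could GFP obstruct importin binding? Serious obstruction should leave a ratio near 1, or, if this roughly 40 kDa fusion diffused in and stuck to nuclear RNA, an enrichment largely indifferent to importin mutations. I would instead have strong enrichment that depends on particular importins, so the tag is unlikely to be concealing the native route.

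Sick mutants might also lose enrichment indirectly, especially kap104Δ. But kap123Δ grows nearly normally, pse1-1 loses enrichment only on shifting, and shifted wild type excludes heat alone. General sickness is a poor explanation for the whole pattern.

I could therefore say that efficient nuclear import of eS26, as reported by the fusion, depends on Kap123, Kap104 and Pse1, most likely through overlapping routes, since each mutant retains some enrichment. These steady-state ratios would not rank their contributions, and claiming direct recognition would need a binding assay.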